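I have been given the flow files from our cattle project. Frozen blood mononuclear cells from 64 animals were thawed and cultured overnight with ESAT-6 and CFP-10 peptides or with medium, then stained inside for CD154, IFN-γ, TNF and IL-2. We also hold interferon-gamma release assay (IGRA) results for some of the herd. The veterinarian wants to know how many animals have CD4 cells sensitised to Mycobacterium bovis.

My biggest decision is which cells to count. CD154 minus medium is tempting, but after overnight culture CD154 can have a high background. Subtraction leaves its noise, plus any non-specific activation caused by stimulation, so I could label many unsensitised animals positive. Cytokines should separate the animals more cleanly.

I will work in this order.

1. I will plot each marker's raw frequency in the medium wells.
2. I will count CD4 cells making any of IFN-γ, TNF or IL-2, with or without CD154. Cells with CD154 alone go in a separate column, as upregulation of unconfirmed specificity.
3. I will give each animal's positive and total counts from both wells to MIMOSA, a Bayesian mixture model. If I cannot run it, I will use one-sided Fisher's exact tests with Benjamini–Hochberg correction.
4. I will call a responder only when the false discovery rate is at most 0.01 and the peptide frequency is at least three times the medium frequency. With enough cells, even a slight rise over a high background can be significant, so I need both conditions.
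5. I will describe memory and activation phenotypes only in responders, since those proportions carry no background correction.

Does this concern carry over to cattle? It rests on limited human data, and results differ between labs, so I need to check. I will compare both readouts in identically processed IGRA-negative and IGRA-positive herd mates, including bleeds from before and after conversion if we have them. A useful readout must separate those groups. Medium wells cannot show that, and mycobacterial lysate cannot confirm infection because environmental mycobacteria cross-react.

My report should say that the strict rule will miss some weak responses. It should also leave the CD154-only animals unresolved, since some could have real responses that lack these cytokines.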